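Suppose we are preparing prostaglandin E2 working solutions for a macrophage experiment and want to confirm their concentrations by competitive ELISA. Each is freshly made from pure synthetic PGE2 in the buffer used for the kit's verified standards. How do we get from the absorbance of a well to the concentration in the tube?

Begin with the competition in the well. Sample PGE2 and a fixed amount of labelled tracer compete for antibody, so background-corrected absorbance falls as concentration rises. The standards define this relationship as A = f(C).

Inverting that curve requires that only PGE2 competes and that samples respond as standards do. In activated macrophage supernatants, ELISA can give notably higher values than tandem mass spectrometry, perhaps because related lipids bind the antibody or because calibration differs. Laboratories do not all see this, so such supernatants call for a local comparison using split samples and a known spike.

These tubes, however, hold pure PGE2 in the same buffer as verified standards. No other lipid is present to compete, and there is no calibration mismatch. The same function therefore describes both standards and unknowns.

It follows that C = D × f⁻¹(A), where D is the dilution factor. Fit a four-parameter logistic curve to the standards, dilute the unknowns into its working range with that buffer, and run duplicates. Report the resulting ELISA values as PGE2 concentrations.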